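Where does a signal go when the model has no term for it? In binding assays, KRas can produce a slow fluorescence rise, probably as inactive protein becomes able to bind. A model without that conversion attributes the rise to a competing nucleotide, which should exaggerate its binding rate.

In NMR of fats, allowing each crystal form only one decay curve produces a reading for crystals that aren't there, probably because their curve mops up what another misses. Either way, the unexplained signal lands in a term that is free to take it.

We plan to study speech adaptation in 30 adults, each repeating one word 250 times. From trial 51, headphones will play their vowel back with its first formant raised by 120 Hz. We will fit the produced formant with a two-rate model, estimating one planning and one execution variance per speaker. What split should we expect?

This model has no term for planning noise that changes during learning, and execution variance is available to take it, as the competitor and the phantom crystals were. In reaching, the fast state's noise seems to grow with its magnitude, and omitting that tilts the split from planning toward execution. Suspect the same tilt in speech, which would unfairly blame the tongue and jaw, and check as follows.

1. Refit with fast planning variance s² + κ²x_f², where x_f is the fast state.
2. Fit a rival whose execution variance grows with the squared previous error.
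3. Subtract each noise-free trajectory, compute lag-one autocovariance in 21-trial windows, and average across speakers.
4. Compare with identically processed simulations, trusting this above a small AIC gap. After the shift, growing planning noise should raise the curve, and growing execution noise should depress it.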